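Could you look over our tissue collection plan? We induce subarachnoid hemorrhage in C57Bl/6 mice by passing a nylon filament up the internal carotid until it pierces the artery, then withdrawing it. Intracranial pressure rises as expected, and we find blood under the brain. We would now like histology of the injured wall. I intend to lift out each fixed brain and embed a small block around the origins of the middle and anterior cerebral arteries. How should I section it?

Enlarge the specimen first, because that block will probably miss most tears. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid. The artery bends sharply just inside the skull, and a stiff filament probably carries straight on.

The evidence is limited and sites vary, so check your own setup in freshly euthanized pilot mice. Advance your filament about 2 mm beyond resistance and leave it there. Remove the calvarium, ease the brain back, and trace the filament from the carotid canal to its exit. Record that point and cut the filament before removing the brain.

In study animals, divide the artery under direct vision, flush with the canal's inner opening. Simply lifting out the brain could leave the injury behind. Keep the whole intracranial carotid, its bifurcation, a middle cerebral stump and the proximal anterior cerebral artery.

Section serially from the proximal end, looking for a breach with intact vessel on both sides. If there is none, or it touches the cut edge, examine the stump in the skull base.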